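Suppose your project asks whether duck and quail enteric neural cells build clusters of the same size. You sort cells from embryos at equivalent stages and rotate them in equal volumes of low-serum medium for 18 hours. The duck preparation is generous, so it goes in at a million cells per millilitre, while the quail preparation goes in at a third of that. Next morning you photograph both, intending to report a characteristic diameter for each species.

The diameter of a self-limiting aggregate can depend on how crowded the starting suspension was. With quail cells, expect a plateau up to around half a million per millilitre, and smaller clusters above it. So if your duck clusters look small, have you learned anything about ducks? You cannot yet tell.

It is tempting to think that a poorly adhesive outer shell stops every cluster at one size. But crowded cells may start many clusters at once, leaving each a smaller share. That explanation is untested, and the pattern itself comes from one laboratory, so duck needs its own check.

Count both preparations after recovery from sorting and dilute both to 0.3 million. Match time, speed and the sorted fraction. Then run low and high densities within each species, using independent preparations.

Count the clusters too. Without division, and with equal packing and incorporation, number follows cell input divided by mean cubed diameter. Triple the input, shrink diameters by a tenth, and you should find about four times as many.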